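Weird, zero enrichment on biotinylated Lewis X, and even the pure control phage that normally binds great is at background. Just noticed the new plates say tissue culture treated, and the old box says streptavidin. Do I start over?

Yes, redo the rounds run on the new plates, which are almost certainly the problem. Tissue culture treated plastic has no streptavidin, so your biotinylated Lewis X washed away, which explains the failed control too.

Go back to the last pool selected on streptavidin plates, or to the naive library if there isn't one. Don't carry the later outputs forward.

Order streptavidin plates, or coat high-binding ELISA plates overnight at 4°C with 5 to 10 µg/mL streptavidin in PBS. Block with BSA, since milk contains biotin and competing glycans.

Before committing library, test the control phage on wells with and without Lewis X. If binding returns, you're ready to pan. If it doesn't, try fresh glycan and retiter the control.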